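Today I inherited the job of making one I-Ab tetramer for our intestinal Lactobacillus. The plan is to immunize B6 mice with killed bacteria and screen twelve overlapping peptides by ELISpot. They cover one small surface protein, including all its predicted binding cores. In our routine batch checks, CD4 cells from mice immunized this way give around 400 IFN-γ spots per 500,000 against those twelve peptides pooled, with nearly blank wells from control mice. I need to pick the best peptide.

The key step is to split that pool and test its members individually on cells from bacteria-immunized mice, just as planned.

I would hesitate if I expected only a few responders per well. Whole bacteria probably distribute the response over many epitopes, which can hide useful ones. In that situation I would prime with peptides and recall with killed bacteria. But this pool already gives around 400 spots. Even shared equally among twelve peptides, that is over 30 each, and I only need the best. The cells are plentiful, and since bacteria primed them, I already have evidence of natural presentation.

First, I will immunize exactly as we do for the batch checks, including control mice, and harvest on the usual day. Changing the schedule could lose a response we know we have.

Next, I will purify CD4 cells from draining nodes and spleen and plate 500,000 with 300,000 irradiated naive splenocytes per well. Each peptide gets replicate wells at 25 µg/mL. The full pool, no antigen, an irrelevant peptide and ConA will be my controls. I will develop for IFN-γ after about 46 hours.

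Then I will subtract no-antigen counts and look for the strongest reproducible response above the control mice. If neighboring peptides both respond, I will examine their shared core. I will avoid a candidate with a strong second binding register, since its tetramer would be ambiguous, and keep any independent runner-up in reserve.

Finally, I will order the tetramer, colonize mice orally and magnetically enrich binding cells from mesenteric nodes. I want more CD44-high CD4 binders than in sham-treated mice, with hardly any CD8 staining. Injected bacteria and gut colonization need not prime the same cells, so that check stays. Otherwise, the plan needs no redesign, and I can book the mice.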